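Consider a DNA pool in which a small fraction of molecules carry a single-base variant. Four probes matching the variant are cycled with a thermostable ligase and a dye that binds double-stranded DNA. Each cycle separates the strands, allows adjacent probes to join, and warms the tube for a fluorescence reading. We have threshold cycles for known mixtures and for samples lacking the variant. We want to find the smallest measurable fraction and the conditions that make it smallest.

A wrongly joined probe pair amplifies just as well as a correctly joined one. The signal therefore reflects the true frequency f plus a background B, expressed as an equivalent frequency.

With efficiency E, threshold is reached when (f + B) × (1 + E)^Ct attains a fixed value. Where f dominates, taking logarithms gives Ct = a + b × log10(f), with b = −1/log10(1 + E). Background is absent from that slope, so good efficiency cannot establish sensitivity.

Wild-type samples reveal B. If their Ct values have mean m and standard deviation s, a convincing signal must arrive by m − k × s. Substitution gives the limit, 10^((m − k × s − a)/b), with k = 3 for detection and 10 for quantification. At 80% efficiency, advancing the background two cycles multiplies the limit by 1.8², or about three.

B can grow whenever active ligase meets paired probes. Melting is an equilibrium, so fleeting pairing probably permits joining during the read, even 5–10°C above predicted probe Tms. Ten additional seconds there can roughly triple the limits. The procedure follows from this.

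1. Above all, use the shortest dependable read, perhaps 15–30 seconds, with about 6 seconds of ligation at 54°C.
2. Since joining needs both neighbours bound, give one probe per strand a Tm of 65–67°C and the other 69–70°C. Keep the product's Tm at least 10°C higher.
3. Since the calibration assumes equal input, amplify to PCR plateau, treat with exonuclease I and phosphatase, heat-inactivate, and dilute 100- to 400-fold. Assemble reactions cold.
4. Locate the hottest read that preserves the product duplex on a melt curve, and test one-degree changes.
5. Calculate both limits from standards and about 25 wild-type samples at every setting, and select the lowest.
6. Confirm on known genomic mixtures that estimated against true log frequency has a slope near one and an intercept near zero.

Experimental support is limited, so step 5 must establish the size of the benefit. Expect less when scarce template sets the limit.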